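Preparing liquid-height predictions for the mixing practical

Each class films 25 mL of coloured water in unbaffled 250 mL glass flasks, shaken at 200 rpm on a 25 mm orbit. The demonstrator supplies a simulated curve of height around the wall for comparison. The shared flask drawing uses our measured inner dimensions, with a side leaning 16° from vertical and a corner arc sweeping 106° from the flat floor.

1. Compare the two angles, because an arc ending at 90° would leave a kink capable of lowering crest and tail by up to about 15 mm. Here 106° equals 90° + 16°, so the junction is already smooth.
2. Mesh the drawing unchanged and run the usual volume-of-fluid case, since the wall needs no correction. Keep standard wetting values, which have little influence.
3. Export heights at liquid fraction 0.5, sampling far enough inward to exclude film. Accept a crest up to 3 mm below the filmed one, because that shortfall is normal.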